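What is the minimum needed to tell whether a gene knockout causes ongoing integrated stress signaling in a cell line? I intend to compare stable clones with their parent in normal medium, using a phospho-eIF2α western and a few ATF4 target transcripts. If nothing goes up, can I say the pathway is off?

Not yet. Those markers miss a modest rise in ATF4 translation readouts in IGHMBP2-knockout K562 cells. Whether your knockout behaves similarly needs checking.

Use flow cytometry with mApple placed after ATF4's upstream open reading frames and an independent EGFP reference. Compare median red/green ratios over four days, watching for falling green. Give parent and mutants alike vehicle or the inhibitor ISRIB (500 nM, 24 hours), and separately restore the gene. Call raised red signal consistent with mild signaling only if both significantly reduce the ratio gap. If an inducible reporter shows no gap, report no detectable activation.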